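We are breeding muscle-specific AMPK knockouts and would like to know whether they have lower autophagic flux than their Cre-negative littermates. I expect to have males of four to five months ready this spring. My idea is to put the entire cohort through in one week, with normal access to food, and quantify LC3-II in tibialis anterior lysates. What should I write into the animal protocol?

The usual approach is to give fed mice of both genotypes colchicine or vehicle straight away, and its weakness is that it assumes your controls will respond. They usually do, because the drug restricts LC3-II clearance. Findings are mixed across labs, however, and without a control response you could spend the cohort on an apparent tie that says nothing about flux. Write the protocol in stages.

1. Start with fed Cre-negative males. Administer 0.4 mg/kg colchicine or vehicle intraperitoneally once a day for two days, then collect the tibialis anterior.
2. Blot for LC3-II and a loading control, alongside a known positive lysate. No signal from that lysate means the blot needs fixing.
3. If colchicine clearly exceeds vehicle, proceed with both genotypes fed. Knockouts that fail to accumulate LC3-II beside responding littermates point to impaired flux.
4. If a working blot shows no clear increase, go over dosing, sensitivity and group size. Should these hold up, state that basal flux is unresolved. The pilot reveals the missing response but cannot tell you its cause. Keep the dose where it is, because practical experience shows that 0.6 mg/kg can kill mice.
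5. In that event, or if you also want to study induction, add groups fasted during treatment. In this muscle, in males of your age range, fasting with colchicine gives marked accumulation and can uncover a genotype difference.
6. Request explicit approval for that stage, since weight loss is substantial. Specify unrestricted water, close monitoring and humane endpoints. Use the shortest workable fast. Two days can reveal accumulation, and a briefer period must be piloted.
7. Give every genotype and diet its own drug and vehicle groups, and calculate flux as mean normalized LC3-II with colchicine minus that with vehicle.

Compare knockouts with littermates within each diet, and describe all fasted values as induced flux.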